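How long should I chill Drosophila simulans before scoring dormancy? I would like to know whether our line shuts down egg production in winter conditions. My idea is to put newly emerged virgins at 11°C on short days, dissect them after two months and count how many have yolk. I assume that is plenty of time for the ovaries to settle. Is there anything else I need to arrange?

**Best answer:** Arrange several dissection dates, because a longer wait need not give deeper arrest. In D. melanogaster Canton S under such conditions, yolk incidence drops from around half in the first fortnight to below 10% at week 3, then returns to half by weeks 6–9 with no warming. The w1118 strain simply gains yolk throughout. Whether your simulans resembles either is an open question, so neither two months nor three weeks is a safe guess.

Randomize a single eclosion cohort into four or more vials of about ten females for each of weeks 1, 2, 3, 6, 9 and 12. Score blind, note the stages, and call any female with an oocyte at stage 8 or beyond positive. Check your scoring on fresh virgins, which should lack yolk, and on females kept a week at 25°C with 12-hour days, which should have it.

Once replicate vials agree on a shape, use the bottom of a dip, or any handy date in a span that stays low. If yolk only increases, report the percentage with its week, and try another line if you need deep arrest.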